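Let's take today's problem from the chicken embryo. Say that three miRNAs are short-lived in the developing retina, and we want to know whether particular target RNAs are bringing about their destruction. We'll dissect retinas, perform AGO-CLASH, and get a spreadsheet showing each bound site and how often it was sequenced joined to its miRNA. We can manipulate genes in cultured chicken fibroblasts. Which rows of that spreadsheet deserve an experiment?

You probably want the rows with the biggest numbers. But when conserved, well-paired sites from mouse embryos are tested in fibroblasts, those numbers do a poor job of picking the triggers. Some real ones are rare in the library. We should be prepared for that in chicken, so a small count never disqualifies a row.

At the bench, we pull out our miRNAs' chimeras with biotinylated probes, which buys many more useful reads. At the computer, we ask four questions. Is this a perfect seed match in a UTR or noncoding RNA? Is every run of mismatches after the seed seven or shorter? Do at least six neighboring bases pair within the miRNA's last thirteen? And is vertebrate phyloP positive for both paired pieces?

For rows that pass, we calculate minimum free energy using only the miRNA's 3′ region. Each miRNA gets its three most negative sites, passing over genes our fibroblasts don't express. I'm offering you a sensible first attempt, with no proof that it outdoes other rankings. Flies even have triggers with so little 3′ pairing that we'd filter them out.

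Labs also disagree in their results on counts, so test yours. Take known triggers that you can confirm are active in these cells, and rank them both ways, before filtering and after. You'll learn which ranking finds them, though not why, and filters designed from them will naturally look good. Does only energy succeed? Use it. Do counts succeed? Add them, keeping the rare, well-paired rows. If neither does, reconsider your depth, cells and filters.

Now comes CRISPR interference, where most candidates will fall, quite possibly all of them for a given miRNA. We want two guides that each push the miRNA up while its passenger stays put. Then we remove some 100 to 300 base pairs around the site. If that was the main trigger, the miRNA rises, and knocking out ZSWIM8, which this decay depends on, adds less than it did before. And if some decay survives? A strong trigger can entirely hide a weak one, so we combine deletions.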